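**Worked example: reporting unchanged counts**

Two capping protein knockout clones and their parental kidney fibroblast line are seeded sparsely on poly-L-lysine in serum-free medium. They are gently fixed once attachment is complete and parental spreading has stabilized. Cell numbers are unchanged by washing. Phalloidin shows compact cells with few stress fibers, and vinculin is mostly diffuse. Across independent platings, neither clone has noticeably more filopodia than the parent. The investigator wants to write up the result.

The direct comparison is appropriate here. A negative result deserves suspicion when fibroblasts have spread on a strongly adhesive coating such as fibronectin. There, cells lacking capping protein can accumulate stress fibers and large focal adhesions, and extra filopodia may appear only once adhesion is reduced.

These cells were already on poly-L-lysine, with no serum to deposit matrix proteins. Their actin and vinculin patterns agree with weak adhesion, so the condition that causes masking is absent.

Proceed with the standard analysis. Project unsaturated confocal stacks to include raised filopodia, count them per cell, and measure each from the cell margin to its tip. Within every plating, subtract the parental mean from the mean for each clone. Summarize those differences with confidence intervals, treating platings as the replicates.

The report can state that loss of capping protein caused no detectable increase in filopodia in this fibroblast line on poly-L-lysine. It should also give the medium and fixation time. No further coatings are required to support that statement.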